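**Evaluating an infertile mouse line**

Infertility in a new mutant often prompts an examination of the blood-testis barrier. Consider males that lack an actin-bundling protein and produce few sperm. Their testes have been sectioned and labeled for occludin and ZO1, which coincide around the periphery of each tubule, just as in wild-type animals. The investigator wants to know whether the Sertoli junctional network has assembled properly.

The usual approach takes basal colocalization as proof of assembly, but a section shows only the network's cut edge, which can look normal despite extensive fragmentation. Judge continuity from the surface instead. Stain intact tubules for ZO1, mount them whole, and collect confocal stacks through the junctional layer. Make maximum-intensity projections of the near wall only. Look for connected cell outlines versus scattered pieces, requiring connected outlines in wild-type tubules prepared alongside. How often sections conceal damage is unknown, so compare both views in your own line.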